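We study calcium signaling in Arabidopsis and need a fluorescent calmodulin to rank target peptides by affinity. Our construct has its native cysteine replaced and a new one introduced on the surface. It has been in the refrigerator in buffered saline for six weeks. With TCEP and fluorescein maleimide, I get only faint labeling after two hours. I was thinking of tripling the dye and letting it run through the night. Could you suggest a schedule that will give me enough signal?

Faint labeling of an exposed cysteine after six weeks without reductant suggests that the thiol is unavailable. It may be locked in a disulfide dimer despite the TCEP. More dye and time would brighten the protein by modifying lysines, and that mixture could still give convincing peptide binding curves.

Start with nonreducing SDS-PAGE of three aliquots: untreated, treated with your TCEP, and treated with 10 mM DTT for 30 minutes at room temperature. Look for a band at twice the monomer mass, and adjust the reduction until it is essentially gone. Dimers that need DTT are known from cytochrome b5, but only this gel can tell you whether your calmodulin behaves similarly.

Apply the successful treatment to the batch, desalt well so that no DTT remains to consume dye, and label straight away. Allow two hours at room temperature near pH 7.4 with a fivefold excess, then remove unreacted fluorescein. Aim for one dye per protein and almost none on a cysteine-free control. Before ranking peptides, confirm the attachment site by tandem mass spectrometry of a tryptic digest, allowing for lysine, amino-terminal and hydrolyzed adducts.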